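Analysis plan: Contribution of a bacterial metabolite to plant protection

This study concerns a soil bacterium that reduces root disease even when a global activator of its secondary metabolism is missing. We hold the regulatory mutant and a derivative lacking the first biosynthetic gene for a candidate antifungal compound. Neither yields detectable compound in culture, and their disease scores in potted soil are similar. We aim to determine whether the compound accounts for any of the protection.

Base the conclusion on a downstream deletion in the regulatory mutant, paired with precursor feeding. Both existing strains may retain enough late enzyme activity to finish the compound from an intermediate supplied by soil, roots or neighbors. Replicating their comparison would not reveal this.

1. We will map the pathway and mark stable intermediates that could enter cells.
2. We will delete a gene beyond those intermediates, in frame, using the regulatory mutant as parent. The primary comparison will be protection by the parent, early mutant and downstream mutant in the original soil.
3. We will culture all three with and without the intermediate at a noninhibitory dose, including solvent and intermediate-only controls. We will measure antifungal activity and quantify the compound by HPLC. If the intermediate is unknown, we will begin with wild-type culture extract diluted until inactive alone.
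4. We will interpret the experiments jointly. Production from external precursor is probable if only the downstream deletion reduces protection and feeding rescues the other two strains but not that mutant. Reduced protection from both deletions favors internal synthesis. If neither reduces it, the compound is probably dispensable under these conditions.
5. We will complement the downstream deletion to check that it caused any defect, compare root colonization to check for poor establishment, and assay the soil for intermediate and product. Cross-feeding tests will use a donor unable to make the final compound, so that any product can be attributed to the recipient.

Should the downstream mutant prove unobtainable, we will report the early gene as dispensable and the compound's role as unresolved.

Bypass is not a concern if no intermediate is available or taken up, or if the later steps are demonstrably inactive. Evidence for it in soil is narrow and indirect, and rescue in culture shows only capacity. The soil measurements will help establish whether it happens here.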